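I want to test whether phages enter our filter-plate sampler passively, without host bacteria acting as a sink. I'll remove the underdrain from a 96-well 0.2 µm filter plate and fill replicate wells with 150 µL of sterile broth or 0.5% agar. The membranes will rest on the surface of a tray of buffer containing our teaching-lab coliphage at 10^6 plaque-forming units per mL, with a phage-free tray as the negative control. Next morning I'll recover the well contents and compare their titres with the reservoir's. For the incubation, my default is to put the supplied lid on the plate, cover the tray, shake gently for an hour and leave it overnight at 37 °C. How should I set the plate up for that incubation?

To reach a well, a phage has to diffuse through the wetted membrane. Common teaching coliphages should fit through 0.2 µm pores, and without hosts they cannot multiply. Some may stick to the membrane or be recovered poorly from agar, but at 10^6 per mL, even 1% of the reservoir titre gives you 1,500 plaque-forming units per well, so entry should be detectable despite sizeable losses.

The same pores also pass water, though. Your 150 µL stands about 5 mm high in a typical well, and with the membrane at the reservoir surface, that gives roughly 50 Pa pushing outwards. In air, surface tension holds the liquid in, but that support disappears when the underside touches buffer. The supplied lid admits air, so it won't prevent draining.

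Would so little pressure matter? Assuming a typical permeability of 10 mL per minute per cm² per bar and an area of 0.3 cm², the initial outflow is about 1.5 µL per minute. I would expect the broth wells to largely empty within hours. That flow approaches 1 µm per second, more than ten times the effective speed of phage diffusion across the membrane, so it would also oppose entry. Agar would stay put, making it look like the better sampler for purely hydraulic reasons, and the phage-free tray would still give a clean negative.

Lowering the plate until the levels match would remove the pressure, but shaking or evaporation could then drive reservoir liquid inwards and carry phages with it. Closing each well works better, like a finger over a straw. With a few hundred microlitres of trapped air, losing only about 0.1 µL balances the pressure. That air will expand if warmed, however, and could expel 10–20 µL on going from room temperature to 37 °C.

So prewarm the filled plate and the buffer separately to 37 °C, then seal every well airtight with adhesive film before the membranes touch the buffer. Do this for both trays, then cover, shake gently and incubate as planned.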